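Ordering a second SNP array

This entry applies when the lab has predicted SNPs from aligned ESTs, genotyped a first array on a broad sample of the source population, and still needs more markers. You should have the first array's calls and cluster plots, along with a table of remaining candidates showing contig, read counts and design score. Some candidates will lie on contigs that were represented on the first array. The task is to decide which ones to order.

1. Label each earlier assay as failed, monomorphic, polymorphic or probably paralogous. Observed heterozygosity above about 0.9 suggests merged gene copies, so set those contigs aside. Above all, keep failed and monomorphic separate, because they predict different things about a second attempt.

2. Fill the order from untried and previously failed contigs, with similar priority. Failure probably comes from something local, such as an intron or a variant under an oligo. Choose a site clear of the old oligos, and expect roughly the yield of a fresh contig.

3. Put monomorphic contigs last, whatever their design scores. The earlier assay worked and found none of the predicted variation. The erroneous reads or rare haplotype behind that prediction may also support the contig's other candidates, which a design score cannot detect. If a gene is essential, allow about three assays per usable marker where you would otherwise allow two.

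4. Prefer sites with more than two minor-allele reads, ideally from different individuals, because two reads are weak evidence of a useful allele. This precaution is sensible but unproven, and it favours common alleles.

5. Apply the same rules to hand-picked sites. Interest in a gene adds nothing to the evidence that it varies.

6. Forecast yield as assay success multiplied by the polymorphic fraction of working assays. Use the first array's yield for comparable untried and failed contigs, and two-thirds of it for monomorphic ones.

7. After a pilot or the full run, calculate both rates for each category with binomial confidence intervals, and revise the ranking. The evidence for these ratios is limited and the mechanism is inferred. Short exons or very dense polymorphism may make failures recur, and a monomorphic call means less if it came from few individuals or a population distant from the discovery sample.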